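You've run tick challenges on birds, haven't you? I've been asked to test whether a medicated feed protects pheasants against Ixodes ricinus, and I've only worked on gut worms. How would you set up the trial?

No, I'm an AI, but I can suggest a design. Randomize tick-naive pheasants to medicated or plain feed, starting with about ten individually housed birds each. If you feed by pen, the pen is your replicate. Record intake and weights.

After seven to ten days on feed, put 30 to 50 counted, pathogen-free nymphs on each bird's head and neck, where preening is hardest. Cage birds over water trays with sticky edges, count attachment blind at 48 hours, and collect repletes daily for a week. Compare the proportion recovered replete per bird, then weights and molting. Use attachment counts only as support, since feeders can be missed and dead ticks can stay attached.

Pilot three untreated birds first to check recovery and refine group sizes. Book ticks and ethical approval early, and keep treated birds out of the food chain.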